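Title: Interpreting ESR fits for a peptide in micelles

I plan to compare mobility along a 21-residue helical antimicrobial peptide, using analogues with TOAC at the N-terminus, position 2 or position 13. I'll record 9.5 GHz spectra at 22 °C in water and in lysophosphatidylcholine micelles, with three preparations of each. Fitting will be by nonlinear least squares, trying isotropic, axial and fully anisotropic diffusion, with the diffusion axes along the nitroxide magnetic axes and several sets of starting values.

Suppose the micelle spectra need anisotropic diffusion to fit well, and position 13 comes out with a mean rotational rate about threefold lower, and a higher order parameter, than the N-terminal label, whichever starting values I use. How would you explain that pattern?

It helps to trace the motion from the peptide to the fitted number. TOAC's ring includes the backbone alpha carbon, so there is no flexible tether to absorb or add much movement. The spectrum reflects local backbone fluctuations, motion of the helix within the micelle and tumbling of the whole micelle. That last contribution is shared by your analogues, leaving local motion as the natural source of a difference.

Before reaching the spectrum, though, some peptide could remain in water. If the N-terminal analogue bound less well, its free fraction could make it seem more mobile. However, free peptide gives sharp lines that are conspicuous even at a small percentage, and your aqueous spectra show exactly where to look. A fraction large enough to explain a threefold difference would be hard to miss.

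At the fitting step, fixing the diffusion axes along the magnetic axes could bias the parameters, and agreement between starting values would not reveal that. But in a helix, TOAC's nitroxide z axis lies fairly close to the helix axis, so zero tilt is a reasonable approximation at position 13. It is less certain at a frayed terminus, where extra motion also averages out much of the geometry. A tilt of roughly 10–20 degrees could alter individual diffusion components and the exact order parameter, but is unlikely to manufacture a threefold change in mean rate together with greater ordering. A refit with a modest tilt would show how much the numbers move.

I would explain the pattern as a real mobility gradient. Position 13 sits in the hydrogen-bonded core of the micelle-bound helix, constrained by neighbouring turns and lipid contacts, while the N-terminus frays and moves faster through a wider angle. Anisotropic motion is expected for a helix held at an interface. Position 2 will probably be intermediate, although mobility alone does not establish insertion depth.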